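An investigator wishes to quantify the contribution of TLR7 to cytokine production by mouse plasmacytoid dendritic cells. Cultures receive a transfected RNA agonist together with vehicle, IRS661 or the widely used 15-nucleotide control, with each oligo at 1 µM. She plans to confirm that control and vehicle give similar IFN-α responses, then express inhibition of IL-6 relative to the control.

Question 1. Would similar IFN-α responses show that her control is inactive?

They would not. This 15-mer can leave agonist-driven IFN-α almost unchanged while increasing IL-6, so her calculation could overstate inhibition. It can also induce both cytokines without agonist. The evidence is from one laboratory and does not establish the same behavior in human cells.

Question 2. What should she use, and how should she test it?

She should use an equimolar scramble of IRS661 with identical length, composition and backbone, lacking the 5′ inhibitory motif, CpGs and guanine runs. Because scrambling does not guarantee inactivity, she should test vehicle, scramble and antagonist in medium, transfection reagent alone and complexed agonist, reading both cytokines each time.

Question 3. When can she trust the inhibition estimate?

The scramble must stay at baseline without agonist and closely match vehicle with agonist across independent cultures. Stimulation calls for another scramble, and suppression calls for a lower dose. After subtracting the unstimulated vehicle baseline, she calculates 1 − (antagonist response / reference response). Vehicle and scramble references should give the same answer.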